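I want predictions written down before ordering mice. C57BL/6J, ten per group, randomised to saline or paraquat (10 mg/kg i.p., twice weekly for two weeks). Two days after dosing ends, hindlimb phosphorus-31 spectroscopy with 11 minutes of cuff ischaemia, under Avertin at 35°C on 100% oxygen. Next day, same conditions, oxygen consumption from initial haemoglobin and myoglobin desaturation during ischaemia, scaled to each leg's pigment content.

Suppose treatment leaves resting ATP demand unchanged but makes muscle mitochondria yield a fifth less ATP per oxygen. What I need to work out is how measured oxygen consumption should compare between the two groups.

I start from the resting balance: oxygen consumption equals ATP demand divided by ATP yield per oxygen. With demand unchanged and yield at 0.8 of control, consumption must be 1.25 times control. The question is whether the measurement will show that.

Could systemic paraquat impair the lungs or circulation enough to limit oxygen delivery? Once the cuff closes, delivery stops in both groups, and the initial slope reflects use of oxygen already in the leg. Poorer delivery would shorten that phase, but would change the rate only if the muscle began close to oxygen limitation. Resting demand is low, mitochondria keep respiring down to a few mmHg, and these mice breathe pure oxygen, so I think that unlikely short of obvious illness. Scaling to each leg's pigments handles differences in the bound store.

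I also wonder about dissolved oxygen, which the pigments do not report and which can delay desaturation on 100% oxygen. It could lower the absolute estimates somewhat, but both groups share that bias, so it should barely move their ratio. I would fit the early linear decline over the same saturation range in both.

My written prediction is that measured oxygen consumption will be about 25% higher with paraquat, with correspondingly faster desaturation at equal pigment content. Phosphocreatine breakdown once the oxygen is exhausted should be similar between groups, reflecting unchanged ATP demand, and calculated P/O should be about 20% lower.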